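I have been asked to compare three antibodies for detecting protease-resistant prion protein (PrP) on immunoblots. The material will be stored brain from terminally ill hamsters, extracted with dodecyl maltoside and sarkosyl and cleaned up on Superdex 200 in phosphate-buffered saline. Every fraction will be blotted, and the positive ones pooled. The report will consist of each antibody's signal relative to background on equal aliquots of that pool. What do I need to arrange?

The detergents and the plain running buffer give me pause. Under these conditions, some prions from late-disease rodent brain are held back on the column and come off around albumin, although they are large multimers. That finding isn't uniform across labs, so anyone wanting a particle size should check their own preparation by sedimentation. They would also need a detergent-only injection before interpreting light scattering, since micelles appear in the same region.

Does anything in my report depend on size, though? It lists signal over background for three antibodies, all tested on the same pool. The column is just a cleanup step. Because I am blotting every fraction, I will find the eluted PrP wherever it comes off, and any that stays on the resin is lost equally to all three antibodies. A gradient could not change their ranking.

I will run the column as planned, label the tubes by fraction number and pool the positives. Then I will load equal aliquots and choose the antibody with the best signal over background.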